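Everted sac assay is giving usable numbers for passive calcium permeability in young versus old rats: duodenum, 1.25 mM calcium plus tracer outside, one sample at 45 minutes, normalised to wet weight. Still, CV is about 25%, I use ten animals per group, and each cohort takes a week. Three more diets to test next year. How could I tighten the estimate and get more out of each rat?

Your sacs don't isolate passive permeability. At 1.25 mM, much of duodenal calcium absorption can be active, and that falls with age, mimicking a permeability change. I'd move to Ussing chambers, borrowed if necessary. They give you both flux directions, a defined area, voltage control and three or four pieces per duodenum.

1. Use 1.25 mM calcium on both sides, clamp to zero, and measure both directions in paired pieces. Passive flux is symmetric, so if absorption is larger, use serosal to mucosal flux as your passive estimate.
2. Equilibrate the tracer for 30 minutes, then fit a slope through four samples taken 15 minutes apart.
3. Normalise to area, since wall thickness changes with age and biases wet weight.
4. Track conductance and labelled mannitol to spot damage, then average pieces by direction within each rat.

If you keep the sacs, report total absorption, standardise position and filling, sample serially and normalise to area. Pilot first, since reducing CV to 18% would roughly halve the rats needed.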